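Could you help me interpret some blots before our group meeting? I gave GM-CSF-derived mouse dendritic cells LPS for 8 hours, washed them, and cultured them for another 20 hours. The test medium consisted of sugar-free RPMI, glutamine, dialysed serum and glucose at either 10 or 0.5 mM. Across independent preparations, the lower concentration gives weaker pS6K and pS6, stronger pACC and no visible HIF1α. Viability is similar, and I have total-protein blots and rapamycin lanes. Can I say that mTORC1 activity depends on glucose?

Yes, the straightforward reading holds. Experiments like this become misleading when galactose takes the place of glucose, because the cells then respire well enough to hold AMPK off and keep mTORC1 going. Your recipe contains no replacement sugar, so you have tested glucose shortage directly and can analyse it as usual.

1. Quantify unsaturated exposures, dividing each phosphoprotein signal by its corresponding total protein.
2. Compare 0.5 with 10 mM within each preparation, and treat the preparations as your biological replicates.
3. Show the rapamycin lanes alongside, so that people can judge how close the deprived cells come to full inhibition.
4. Present pACC and viability on the same slide. Together they support energy stress in living cells.
5. Base the mTORC1 claim on pS6K and pS6, and report HIF1α as an accompanying change.

You can state that sustained mTORC1 activity in these cultures depends on glucose about a day after activation, and that its decline coincides with AMPK activation. That conclusion needs no additional arm.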